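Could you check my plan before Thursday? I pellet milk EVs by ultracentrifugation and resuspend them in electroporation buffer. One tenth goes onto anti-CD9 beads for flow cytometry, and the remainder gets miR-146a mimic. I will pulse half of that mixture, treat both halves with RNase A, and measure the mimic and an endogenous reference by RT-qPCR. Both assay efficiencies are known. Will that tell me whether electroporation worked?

Yes, your design is suitable. The comparison becomes misleading when mimic is added to EVs on antibody beads, because adsorbed RNA outlasts cleanup and swamps the loading signal. That calls for a poly(A) block beforehand. Your beads go only into the cytometry aliquot and never touch the mimic, so proceed without carrier, which can reduce the loading measured in free vesicles.

1. Mix the EVs and mimic before splitting, so both halves start alike.
2. Pulse one half at your normal setting, having checked that the buffer does not arc.
3. Move both into 5 mM EDTA and give them 45 minutes on ice.
4. Keep digestion, storage and extraction the same for both.
5. For each assay, subtract pulsed Ct from unpulsed Ct and raise its per-cycle amplification factor to that power. Divide the mimic result by the reference result.

Look for a value consistently above one across preparations. Also digest an aliquot with detergent present, since signal that persists without intact membranes points to aggregates rather than encapsulated cargo.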